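Dear colleague,

A stained bacterial culture well can show a purple ring at the waterline and a film on the bottom. Dissolve both for one reading, and a heavy ring can hide the film's response to oxygen-free respiration.

Similarly, the kinase Akt alters the few protein complexes it binds. Collect every complex by a shared subunit, and the untouched majority swamps the change. In both assays, one number lets an unresponsive pool conceal a responsive one.

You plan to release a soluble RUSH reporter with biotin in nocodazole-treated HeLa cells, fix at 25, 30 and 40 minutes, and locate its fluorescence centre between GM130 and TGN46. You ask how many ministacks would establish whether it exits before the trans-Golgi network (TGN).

Your centre also merges pools. Cargo probably still arriving from the ER holds the average back, as the ring mutes the film. With GM130 at 0 and TGN46 at 1, cargo that is 30% cis and 70% TGN reads 0.7, suggesting a trans-Golgi exit however many stacks you count.

A plateau can therefore hide cargo already concentrating in the TGN. Labs' results are mixed, so check yours before budgeting replicates. Chase to at least 60 minutes, until the ER empties. At plateau times, count immunogold by compartment in more than 15 stacks, looking for separate cis and TGN peaks. Finally, add a site for the TGN protease furin, and test whether the secreted reporter is all cleaved.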